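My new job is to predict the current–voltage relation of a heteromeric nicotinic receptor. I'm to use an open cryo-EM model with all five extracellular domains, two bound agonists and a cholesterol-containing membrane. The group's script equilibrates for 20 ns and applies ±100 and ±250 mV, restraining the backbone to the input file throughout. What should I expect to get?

So the script immobilises the inlets along with the pore. If an inlet starts too small and can never expand, I end up measuring its capacity, however wide the passage beyond.

My inlets include the clefts between extracellular subunits. In a related channel, keeping these as deposited gives severalfold too little inward current through an open pore. I therefore suspect I'll see outward rectification, and could wrongly attribute it to subunit composition, though only a comparison will tell for this receptor.

I'll relax first and restrain afterwards. That means four 1 µs runs with no voltage or backbone restraints, and the agonists lightly tethered. When domain RMSDs and cleft radii flatten out, I'll commit to two typical frames with wet pores before seeing their currents. Each gets restrained to itself at 5 kcal/mol/Å², and I'll compare its inward and outward slopes separately with those from the unmodified script.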